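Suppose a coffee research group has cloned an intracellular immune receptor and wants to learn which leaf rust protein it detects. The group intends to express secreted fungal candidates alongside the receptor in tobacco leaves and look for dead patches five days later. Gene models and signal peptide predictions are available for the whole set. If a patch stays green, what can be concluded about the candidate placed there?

A quick verdict of "not recognised" would confuse the candidate with the construct that represents it. To see why, follow the steps that produce a dead patch.

First, the protein must meet a receptor inside the cell, which is the reason for deleting its signal peptide. Second, it must retain the residues needed for recognition, yet the deletion follows an imperfect prediction. Third, enough protein must accumulate. Failure at any step gives the same green leaf.

Neither obvious design always succeeds. A real flax rust effector can kill flax and tobacco tissue at full length while doing little or nothing as its predicted mature form, and another can work in flax only when trimmed. Coffee rust lies outside that evidence, so assume a lone negative is inconclusive here too.

It follows that each candidate needs both forms. Where the prediction runs well beyond the normal 15–30 residues, add several shorter deletions and a second program's cut site. Build the set in one 35S vector, with start and stop codons, and pursue every candidate for which any version gives receptor-dependent death.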